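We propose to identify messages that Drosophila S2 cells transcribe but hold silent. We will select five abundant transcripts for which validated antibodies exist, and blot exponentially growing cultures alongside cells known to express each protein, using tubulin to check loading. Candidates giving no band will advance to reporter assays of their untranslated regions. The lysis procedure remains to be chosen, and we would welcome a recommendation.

Review: This screen awards a hit whenever it fails to find something. Such designs also collect whatever the preparation handles badly, because poor recovery and true absence give the same readout. Your shortlist could thus favour scarce proteins that are hard to solubilize, and you might spend months building reporters for messages wrongly called silent. Tubulin can't speak for their recovery, and a strong expresser may give a band despite considerable loss.

I recommend direct SDS lysis, with the caution that even 4% SDS is not always sufficient. In B cell lines, RGC-32 can seem absent in that buffer yet be detectable when 300 mM NaCl is included. One mammalian protein can't predict five fly proteins, but it justifies a cheap comparison.

Please add paired pellets from every culture, lysed in 4% SDS sample buffer with and without 300 mM NaCl. Keep cell number, volume, sonication and heating constant, and run each pair side by side. Where salt reproducibly uncovers a band, confirm it by RNAi, retain that buffer, and re-extract any insoluble residue to look for further losses. Only then choose candidates for reporters, taking those whose protein remains low relative to their mRNA.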